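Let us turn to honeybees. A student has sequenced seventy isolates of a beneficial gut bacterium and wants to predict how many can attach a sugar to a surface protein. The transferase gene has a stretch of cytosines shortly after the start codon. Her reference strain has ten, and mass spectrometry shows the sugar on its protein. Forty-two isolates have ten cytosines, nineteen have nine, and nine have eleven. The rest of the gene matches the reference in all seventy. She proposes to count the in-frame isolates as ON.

A hasty count of in-frame genes would get the total wrong if it included altered proteins that no longer work. That can happen when a repeat differs from a proven active length by three bases, or six, or any other nonzero multiple of three. The frame survives, but the enzyme gains or loses amino acids, and it may not tolerate that. We would hold such lengths as unresolved until someone tested them.

So does she have any? Subtract ten from each length, and you get zero, minus one and plus one. There is no seven and no thirteen. Every in-frame isolate encodes exactly the protein whose activity has already been shown, and the concern does not arise.

She should go ahead as she proposed. The forty-two isolates with ten cytosines are predicted ON. The other twenty-eight lose the frame near the beginning of the gene and are predicted OFF. Her answer is forty-two out of seventy, or sixty percent, and she can report that single figure without further assays.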